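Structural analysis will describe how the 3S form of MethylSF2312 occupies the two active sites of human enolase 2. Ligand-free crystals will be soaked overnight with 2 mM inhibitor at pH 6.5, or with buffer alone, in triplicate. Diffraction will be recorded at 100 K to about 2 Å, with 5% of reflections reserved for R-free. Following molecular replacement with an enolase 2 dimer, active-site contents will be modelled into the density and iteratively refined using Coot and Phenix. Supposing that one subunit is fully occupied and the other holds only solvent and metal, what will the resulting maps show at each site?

The two sites can be compared only if the crystal keeps them distinct. If the subunits were related by crystallographic symmetry, or singly occupied dimers lay randomly in both orientations, each site would appear half occupied. Here, however, the inhibitor enters an existing lattice. With a dimer in the asymmetric unit, each subunit has its own contacts and freedom of loop movement, so a preference for one site should repeat throughout the crystal. Averaging is therefore not the expected outcome, and 2 Å data allow the chains to be refined independently.

The buffer-soaked comparison also differs in more than ligand if binding moves loops or changes the unit cell. Such changes could add noise to a direct subtraction of datasets, but would hardly conceal a fully occupied, electron-rich phosphonate in a separately refined structure. Likewise, bias from the search model is unlikely to create a complete inhibitor, particularly when ligands are removed before replacement.

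The occupied site should show strong, connected positive Fo−Fc density before the ligand is built, strongest at phosphorus and extending over the ring and its substituents, beside the magnesium ions. After refinement, 2Fo−Fc density should cover the 3S inhibitor at an occupancy near one, with B-factors similar to its surroundings, and an omit map should restore its shape. The other site should show metal and discrete water peaks without continuous inhibitor density, resembling the buffer control and probably having more open or less ordered loops. The model should contain one inhibitor per dimer.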